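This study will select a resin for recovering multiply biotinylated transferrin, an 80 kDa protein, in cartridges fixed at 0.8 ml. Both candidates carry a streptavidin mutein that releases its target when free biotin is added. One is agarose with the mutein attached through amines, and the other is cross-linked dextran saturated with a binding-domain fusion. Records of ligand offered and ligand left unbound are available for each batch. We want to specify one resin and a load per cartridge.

Binding data of this kind arise in two stages. Immobilization sets how many ligands occupy a millilitre, and exposure to target reveals how many targets each ligand holds. Oriented anchoring helps at the second stage but can lose more at the first. A dextran-binding fusion may saturate at about a third of the coupled density, leaving amine-coupled resin with twice the capacity despite its lower efficiency. Because cartridge volume is fixed, our ranking criterion will be density multiplied by targets bound per ligand.

1. We will subtract unbound ligand from ligand offered and express the difference as nmol of tetramer per ml of settled resin. The fusion's whole mass will be used, because milligram comparisons flatter heavier constructs.

2. We will predict mg/ml as density × usable sites × efficiency × 80 ÷ 1,000. We will assume two sites, since bulky targets probably block neighbouring pockets, and efficiencies of 0.5 for coupling and 0.75 for anchoring. Illustrative densities of 15 and 5 nmol/ml would give 1.2 and 0.6 mg/ml, respectively.

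3. If the dextran is to be operated half saturated to let detached ligand rebind, we will halve its prediction.

4. We will overload each resin in triplicate with 30 minutes of contact. Bound transferrin will be the input minus the flow-through and washes. Eluted protein will be reported separately as recovery.

5. We will select the resin with the higher measured capacity, provided recovery is adequate, and specify a load of capacity × 0.8 ml × 80%. The illustrative loads would be about 0.77 and 0.38 mg.

Measurements will override predictions, because the starting values are thinly supported and may change with the target, support or coupling level. Our conclusion will not cover brief contact times or singly biotinylated transferrin, which the fusion resin may hold too weakly to purify.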